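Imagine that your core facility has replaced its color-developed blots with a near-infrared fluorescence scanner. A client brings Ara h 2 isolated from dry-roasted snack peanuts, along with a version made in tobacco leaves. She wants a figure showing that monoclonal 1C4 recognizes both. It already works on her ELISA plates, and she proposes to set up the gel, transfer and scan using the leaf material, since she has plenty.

Her setup could look perfect and still leave the peanut lane dark. A scanner only reports antibody that has bound, and 1C4 can fail to detect natural roasted-peanut Ara h 2 unless you reduce it. The folded leaf product shows up either way, so it gives her no warning.

She may object that the protein is full of disulfides and that her plates work beautifully. Neither fact predicts binding after SDS and transfer.

So have her put both proteins in SDS loading buffer with DTT at a final 75 mM, give them ten minutes at 95 degrees, and load two micrograms apiece. Several lanes away, she runs the same pair without DTT. She stains a twin gel, then probes and scans the membrane. Two reduced bands at roughly 16 to 18 kilodaltons support the natural protein's identity, though their brightness against the recombinant does not measure amount.

We do not know why this happens, and the evidence covers just one antibody. With any other, run both treatments and follow the natural sample.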